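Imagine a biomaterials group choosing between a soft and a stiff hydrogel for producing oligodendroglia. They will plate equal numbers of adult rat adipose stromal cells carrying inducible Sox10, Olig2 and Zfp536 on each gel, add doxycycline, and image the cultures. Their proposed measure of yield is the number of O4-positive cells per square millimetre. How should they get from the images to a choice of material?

Start with what contributes to the count. Sox10 alone makes these cells O4-positive and proliferative while leaving them flat and unbranched. Adding both Olig2 and Zfp536 produces many small, branched cells that express myelin-associated glycoprotein (MAG).

The O4 count is therefore P + B, where P is the number of stained but incompletely converted cells and B is the number of stained, branched, MAG-positive ones. A gel that merely favoured growth of P would raise the sum without improving B. The sum alone cannot distinguish those outcomes, so B needs counting directly.

Sox10 alone also yields a few MAG-positive cells, so the count needs a baseline. On each gel, grow vector-only wells to reveal background and Sox10-only wells to obtain that baseline. Then calculate, for equal areas:

Excess yield = small, branched, MAG-positive cells with three factors − the same count with Sox10 alone.

Such cells emerge slowly, making three to four weeks the earliest useful time. The group should maintain doxycycline, count at six weeks, and choose the gel with the larger excess across replicate preparations.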